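A hasty reader would take agreement among several three-species analyses as proof of weak gene flow between two species. Yet with one sequence per species, decisive support can vanish when more species and other exchanges enter the model, possibly because population sizes are poorly estimated. The small analyses all left out similar things.

Likewise, a fluorescence test of fusion between artificial vesicles can replicate beautifully, then weaken when the two vesicle populations trade labels. Dye transfer without fusion is one possible explanation. In each case, the repeats agree while sharing a condition on which the answer depends.

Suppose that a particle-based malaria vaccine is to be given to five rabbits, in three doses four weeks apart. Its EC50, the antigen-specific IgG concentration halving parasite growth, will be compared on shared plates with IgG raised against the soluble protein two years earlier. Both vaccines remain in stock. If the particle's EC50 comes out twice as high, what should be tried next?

The obvious follow-up, more titrations, would reuse the same two cohorts. It would resemble another small species set or another run with unswapped labels, and would confirm a cohort difference as faithfully as a vaccine difference. The particle might then be abandoned for nothing. Unlike the gene-flow problem, this one cannot be explored by reanalysis, because each vaccine exists in only one cohort.

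The next experiment needs new animals. For unknown reasons, and on limited evidence, rabbit cohorts given the same vaccine can differ two- to threefold in potency per microgram, enough to explain the whole disappointment. Randomize one batch among particle, soluble protein on its original regimen, and negative controls, with equal intervals from last dose to bleed. Report the geometric mean EC50 ratio and its confidence interval from these groups alone. Use the old IgG to distinguish drift, which would alter its own result, from a cohort or lot effect, which would separate it from the fresh soluble-protein group.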